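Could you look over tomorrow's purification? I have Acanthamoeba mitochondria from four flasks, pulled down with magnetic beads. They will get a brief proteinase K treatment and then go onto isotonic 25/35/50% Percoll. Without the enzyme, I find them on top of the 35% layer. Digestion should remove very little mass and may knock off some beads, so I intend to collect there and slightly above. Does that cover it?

Look lower, on top of the 50% layer. Brief digestion can make intact mitochondria band denser, probably by freeing them from light membranes of other organelles that held them up. Beads do not alter which interface they reach.

Spin an untreated aliquot alongside, recover about 2 mL at 35%/50% with a needle through the tube wall, and retain your customary fraction too. Because the evidence covers just one strain, assay both fractions for mitochondrial and contaminant markers, and verify that intermembrane-space proteins remain protected before discarding either.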